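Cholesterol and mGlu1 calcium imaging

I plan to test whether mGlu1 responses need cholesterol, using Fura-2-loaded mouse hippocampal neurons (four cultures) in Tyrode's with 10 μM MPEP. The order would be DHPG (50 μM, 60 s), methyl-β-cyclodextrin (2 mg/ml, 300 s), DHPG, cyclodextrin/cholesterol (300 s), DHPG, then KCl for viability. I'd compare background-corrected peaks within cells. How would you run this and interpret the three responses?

DHPG activates both group I receptors, so with MPEP blocking mGlu5, the calcium rise mainly reports mGlu1. Empty cyclodextrin extracts membrane cholesterol, and the loaded complex returns it. Your three responses therefore represent baseline, depletion and rescue.

A 60-second pulse could desensitise receptors or drain stores enough to shrink the next response. However, with equally spaced pulses, that should leave the third response similar to or smaller than the second. Recovery after adding cholesterol runs the opposite way, so your sequence already distinguishes the two explanations.

Keep MPEP present throughout, match the washes and intervals, and let the 340/380 ratio settle before each pulse. Include cells that respond to the first DHPG pulse and the final KCl, normalise each to its first peak, and treat the four cultures as your replicates. Vehicle-treated sister coverslips will let you correct the effect size for rundown.

A fall followed by recovery supports a reversible cholesterol requirement for mGlu1 calcium signalling. Three similar peaks suggest insensitivity to this degree of extraction, while a fall without recovery is inconclusive.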